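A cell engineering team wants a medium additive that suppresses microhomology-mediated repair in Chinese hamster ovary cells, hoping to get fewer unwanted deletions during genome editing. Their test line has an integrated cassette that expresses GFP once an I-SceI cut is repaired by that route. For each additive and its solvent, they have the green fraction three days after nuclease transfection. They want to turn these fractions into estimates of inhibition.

Green cells arise from repair of nuclease cuts, R, and from nuclease-independent background, B. If these roughly add, the observed fraction is G ≈ R + B, and the additive-to-solvent ratio is (R′ + B′)/(R + B), with primes marking the additive.

That approximates the desired R′/R when both backgrounds are small. If an additive halves R but raises B by the amount lost, the ratio equals one. Neither averaging nor transfection normalization separates the terms.

It follows that B and B′ must be measured, using matched exposures without I-SceI for every additive and line. Evidence for such rises is sparse, so assume nothing about hamster cells. Unchanged background permits the ordinary comparison. If B′ − B is appreciable beside R, the result is confounded, and subtraction remains rough because the sum was only an assumption.

The remedy is to bypass the integrated cassette with pre-cut, non-replicating plasmids, read at 24 hours. Dividing reporter output (positive count × mean intensity) by transfection-marker output gives F and corrects for delivery. Taking 100 × F(cut)/F(intact) within each treatment then corrects for expression. A fall supports chromosomal inhibition without establishing it, since plasmids lack native chromatin and replication.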